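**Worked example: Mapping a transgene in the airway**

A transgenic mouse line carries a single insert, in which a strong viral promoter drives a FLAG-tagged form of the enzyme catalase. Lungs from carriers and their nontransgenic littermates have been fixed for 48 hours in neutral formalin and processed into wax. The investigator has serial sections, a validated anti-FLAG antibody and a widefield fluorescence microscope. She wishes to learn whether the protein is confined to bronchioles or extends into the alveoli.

The choice of detection begins with what the insert encodes. When lung cells are packed with TagGFP2 or mScarlet, enough fluorescence may persist through paraffin processing to be seen after dewaxing, rehydration and mounting in DAPI medium. Immediate immunostaining can then spend two days on an hour's question. Experience differs between laboratories, so anyone using that shortcut should verify it on a known positive against an adjacent stained section.

Here the label is FLAG, a short peptide with no fluorescence to image in the visible channels. However strongly the transgene is expressed, the tag must be detected with an antibody. Conventional immunofluorescence is therefore the correct first step.

Dewax and rehydrate the sections, perform the retrieval validated for the antibody, and block. Apply anti-FLAG, wash, add a fluorescent secondary antibody, wash again and mount with DAPI. Process littermate tissue and a slide lacking primary antibody in parallel. Photograph bronchioles and alveoli with fixed settings, and score cells as positive when they are clearly brighter than the corresponding control structures.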